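**Viral jGCaMP8f yields far fewer detected cochlear afferent transients than transgenic GCaMP6**

When imaging spontaneous calcium activity in cochlear afferent terminals of live, pre-hearing mice, you might expect virally delivered jGCaMP8f to match the older transgenic GCaMP6 while sparing you the breeding. Instead, it yields about a tenth as many detected transients, based on a rough comparison between different mouse lines.

This holds for AAV9-syn-jGCaMP8f injected through the round window at P1–P2, using 1–2 μl at the highest available titre, with apical terminals imaged at P7–P8 under isoflurane. Whether the gap persists with other capsids, promoters, doses, expression times or cell types isn't established.

The leading, though unconfirmed, explanation is that weak viral expression leaves small events buried in noise. Alternatively, filtering and a minimum event duration of 200 ms could discard the faster jGCaMP8f signals. The injection or the mouse background could also lower real activity.

For baseline afferent activity, use transgenic GCaMP6, either Snap25-GCaMP6s or floxed GCaMP6f with NeuroD1-Cre. Expect roughly ten times as many detected events as with this viral protocol, although the fraction of true events you capture is unknown.

Virus is still a reasonable place to start when your line carries no reporter and you expect a large contrast between identically injected groups. It resolves the near-complete loss of afferent activity in otoferlin knockouts: terminals show activity at nearly half of inner hair cells in controls and at very few in knockouts. To tell whether it is working, confirm that your injected controls show about that much activity in recordings of at least five minutes before you interpret silence in a mutant. Its sensitivity to subtler differences isn't established.

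Before relying on viral event rates, plot them against each terminal's baseline brightness and noise to look for missed events. Also image a few age-matched viral and transgenic pups with identical settings, and compare rates with and without the 200 ms cutoff. Matching rates support using the virus with that analysis only if any added events stand clearly above noise. A gap confined to dim terminals favours stronger labelling, while a gap that remains in bright terminals calls for injection and strain controls.

If you need to know whether a mutation nearly abolishes activity, start with the virus and identically injected controls. If you need a baseline event rate, breed the transgenic line.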